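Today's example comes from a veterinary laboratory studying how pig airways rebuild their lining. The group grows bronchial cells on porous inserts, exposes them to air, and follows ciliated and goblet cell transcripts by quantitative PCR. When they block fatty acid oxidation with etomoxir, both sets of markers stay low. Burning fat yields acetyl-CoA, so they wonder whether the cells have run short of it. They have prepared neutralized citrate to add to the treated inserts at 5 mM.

Suppose the markers stay low. What have they learned? Possibly nothing, because that much citrate or acetate can prevent airway differentiation unaided, even at the correct pH. One unproven explanation is feedback: acetyl-CoA gives rise to malonyl-CoA, which inhibits CPT1, the very enzyme etomoxir targets. Showing that acetyl-CoA went up would leave this problem untouched.

So run four arms: vehicle, etomoxir, citrate, and both. Use at least three independent cultures, balance sodium and pH, and keep a day 0 sample to show induction. Call the mean log expression values V, I, S and B, in that order.

Look at S first. Your fraction rescued is (B − I)/(V − I), but the most you can expect is roughly (S − I)/(V − I). If citrate alone pushes the markers as low as etomoxir does, that limit is zero, and you report the test as uninformative. Titrate down, repeat at a dose that permits differentiation if you can find one, and only then pay for metabolite measurements.

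Next, turn the question around. Does cutting cytosolic acetyl-CoA supply reproduce the defect while fat oxidation continues? From airlift, inhibit the citrate carrier SLC25A1 in some inserts and ATP citrate lyase in others. Unvalidated starting doses are 2 mM benzenetricarboxylate and 60 µM SB204990, respectively. Count mature cells near day 10.

Measure histone acetylation too, since ACSS2 can refill the pool from acetate. Before believing a negative, try knocking down either target or using BMS-303141 against the lyase. Healthy cells that differentiate poorly fit a shortage. Normal differentiation despite verified depletion argues against one, and makes other outputs, such as protein glycosylation, worth examining. Neither outcome tests mitochondrial acetyl-CoA.

This blockade can reduce ciliation, but laboratories disagree, and the supplement warning rests on limited mouse evidence. Check both in the pig cells.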